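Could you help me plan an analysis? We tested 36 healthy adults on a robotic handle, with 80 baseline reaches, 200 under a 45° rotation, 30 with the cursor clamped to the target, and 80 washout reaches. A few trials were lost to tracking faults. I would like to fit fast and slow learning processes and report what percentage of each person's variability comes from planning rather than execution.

Expect that percentage to change across trials. Fast planning noise appears to increase with the fast state's magnitude, and fixing it can exaggerate execution variance by roughly half while hiding much planning variance.

Maximize each person's likelihood with this filter, where m and P are the predicted state mean and covariance, u is the required compensation and c = [1, 1]ᵀ:

```
Q = diag(s², s² + κ²(m_f² + P_ff))
S = cᵀPc + σ²; y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

With diagonal retention A, sensitivities b and anticipated noise fraction q between zero and one, use F = A − bcᵀ and g = (q−1)b. During clamps, use F = A, g = qb and u = 0. Lost trials get K = 0.

The evidence is not decisive, so try κ = 0 with constant and error-dependent execution variance too. AIC may be close. Subtract noise-free trajectories, then compare group-averaged lag-one autocovariance in 21-trial windows with matching simulations. An early rise indicates persistent planning noise, while a dip indicates corrected execution noise.

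If scaling wins, report σ², s², κ, q and trial-averaged fast planning variance.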